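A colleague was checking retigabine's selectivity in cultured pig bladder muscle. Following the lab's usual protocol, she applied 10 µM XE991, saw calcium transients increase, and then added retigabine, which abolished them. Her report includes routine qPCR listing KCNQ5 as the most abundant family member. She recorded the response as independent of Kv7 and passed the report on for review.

The KCNQ5 result is the detail to stop at. It encodes Kv7.5, whose XE991 IC50 is about 60 µM, compared with 1–5 µM for its relatives. Her dose could leave half the current or more available, and retigabine can enlarge that to exceed the untreated level. Her inference would be safer with Kv7.4, where little current returns. The increase in transients does not establish full inhibition.

She should confirm the protein by staining, then clamp cells through vehicle, blocker and both drugs, using Kv7.4-expressing cells for comparison. Dividing the current retigabine restores by the current XE991 removed gives the recovery, with one indicating full rescue. She should also look for repolarization as the transients cease and see whether more blocker weakens it.

Evidence across laboratories is mixed and may not carry over to pig bladder, so these checks are needed. For now, the entry should read "mechanism unresolved." An additional target remains possible, and would become likely if the response outlasted a measured, nearly complete block.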